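Unchanged chromosome binding after degrading the cofactors CBP and p300 would tempt me to call them dispensable. But their removal can raise production of the binding protein from an introduced gene, and the surplus possibly hides weaker binding.

The nuclear import blocker importazole misleads in the other direction. Total tagged protein can fall, possibly because expressing it requires import, so nuclear loss overstates the blockade. Each treatment shifts a quantity that the measurement takes as fixed.

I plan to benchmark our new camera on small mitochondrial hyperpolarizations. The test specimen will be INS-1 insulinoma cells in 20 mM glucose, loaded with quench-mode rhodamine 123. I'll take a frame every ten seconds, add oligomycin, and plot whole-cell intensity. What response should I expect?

I am also taking something as fixed while drugging it, so its changes will be credited to my intended variable. Where those experiments assume steady protein abundance, mine assumes steady mitochondrial light. I can't deduce the direction from them, but oligomycin is known to dim mitochondria in insulinoma cells. I expect a repeatable downward step with little or no real hyperpolarization behind it, and would be benchmarking against an artifact.

No normalization removes this, so I need to separate the signals in space. I'll resolve the cells at 60×, high-pass filter the series, and use its maximum projection to verify mitochondria-free nuclear regions. Their unfiltered, background-subtracted intensity will be my potential readout, with mitochondrial fluorescence plotted alongside. Oligomycin should lower the mitochondrial trace and leave the nuclear one about level.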